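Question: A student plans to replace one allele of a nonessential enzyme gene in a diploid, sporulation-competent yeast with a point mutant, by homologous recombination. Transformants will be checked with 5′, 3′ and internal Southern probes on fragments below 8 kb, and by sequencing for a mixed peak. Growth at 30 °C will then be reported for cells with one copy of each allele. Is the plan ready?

Model answer: The confirmations all depend on one kind of evidence, namely local sequence in a mixture of two chromosomes. Tests that share a dependency fail together, so multiplying them inflates confidence. Similarly, several cargoes freed from one kind of tether cannot prove that cellular export is slow, since release itself might be the slow step.

Here the common weakness is that a normal copy on the targeted chromosome would look like the one on its partner. Targeting in mice can produce this through a tandem duplication exceeding the probed fragments. It is only a suspicion in this yeast, but an extra normal copy could make a damaging mutation appear recessive.

The plan needs another step, since the expected fragments and mixed peak do not demonstrate replacement. Sporulate the diploid and test all four spores from several tetrads. Clean replacement should give two with only normal sequence and two with only mutant sequence. If mutant spores also contain normal sequence, measure copy number and choose another transformant before assaying growth.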